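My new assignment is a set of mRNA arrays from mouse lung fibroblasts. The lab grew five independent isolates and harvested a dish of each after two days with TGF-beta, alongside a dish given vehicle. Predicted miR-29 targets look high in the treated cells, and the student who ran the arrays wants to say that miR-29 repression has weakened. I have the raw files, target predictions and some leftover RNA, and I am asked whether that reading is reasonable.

Each isolate has its own vehicle dish, which means I can follow the same genes from one condition to another. I would distrust high targets if I had only one profile and were comparing them with other genes. In that setting, miRNAs with raised targets aren't detectably scarcer than those with unshifted targets, and the elevation may come from gene properties such as long, GC-poor 3′UTRs. Here a gene's baseline appears in both dishes and subtracts out. The student's reading is the normal one for this design, so I'll test it in the normal way.

1. I'll normalise all ten arrays together and keep genes reliably detected in at least one condition.
2. For every gene, I'll subtract vehicle log expression from treated log expression within each isolate, then average the five differences.
3. I'll take the conserved TargetScan targets of the miR-29 family, with the remaining expressed predicted targets as background.
4. I'll use a one-sided Wilcoxon rank sum test to ask whether the miR-29 targets have larger changes. I'll also report the median difference and see whether its direction holds in every isolate.
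5. I'll run random sets of the same size and unrelated families to see whether the rise is selective.
6. I'll measure the miR-29 family members by RT-PCR in the leftover RNA, since their shared targets cannot tell them apart.

If the targets rise consistently and selectively, I'll tell the student that the data support weakened miR-29 repression. As with any treatment, direct effects on transcription could contribute. To establish the mechanism, we could inhibit miR-29 in untreated cells and check that the same targets rise relative to a control oligonucleotide. The arrays won't show purely translational effects, but nothing about this design stops me from going ahead with the paired analysis.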